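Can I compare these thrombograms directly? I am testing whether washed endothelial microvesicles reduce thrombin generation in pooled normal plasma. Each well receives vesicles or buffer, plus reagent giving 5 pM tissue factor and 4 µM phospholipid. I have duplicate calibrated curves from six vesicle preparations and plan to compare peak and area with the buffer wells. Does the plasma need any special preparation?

These curves arise when a trigger generates thrombin and plasma inhibitors then remove it. If washed vesicles are the sole trigger, tissue factor pathway inhibitor can leave weak samples with erratic, unfinished curves. That calls for blocking antibodies and plasma drawn into low-contact-activation tubes.

Your wells, however, contain 5 pM tissue factor with phospholipid, which normally drives a prompt, complete curve. Use your ordinary pool without antibodies, make the routine checks on calibrators and duplicates, and compare peak and area with the buffer wells as planned.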